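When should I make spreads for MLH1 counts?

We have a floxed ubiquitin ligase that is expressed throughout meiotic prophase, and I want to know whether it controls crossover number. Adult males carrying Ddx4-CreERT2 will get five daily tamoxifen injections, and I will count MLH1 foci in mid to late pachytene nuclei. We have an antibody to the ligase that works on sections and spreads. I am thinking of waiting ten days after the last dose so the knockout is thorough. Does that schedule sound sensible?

I would run a short time course before booking that date. If spermatocytes need your ligase, ten days could remove the very nuclei you want to count.

That is what happens with Hnrnpa2b1 and the same driver. Depletion is poor when injections finish, but two days later most spermatocytes lack the protein and late pachytene numbers are nearly normal. Deficient cells die by apoptosis, leaving roughly a quarter of the late pachytene population on day 4 and hardly any on day 6. Most pachytene cells left by then contain the protein. If that is because deficient precursors stall in zygotene while unrecombined cells move on, a late slide is largely showing you cells with an intact gene. Normal MLH1 counts from protein-positive nuclei would say little about your ligase.

Day 2 is right for adults of that line, but your protein could disappear faster or slower, so do this:

1. Collect two or three knockouts and tamoxifen-treated controls on each of days 0, 2, 4 and 6 after the final injection.

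2. Stain sections for the ligase, SYCP3 and H1t, which appears from mid pachytene. Stage tubules with peanut agglutinin.

3. Count mid and late pachytene cells per tubule, comparing matched tubule stages.

4. Score the ligase-negative fraction separately at each meiotic stage. This and the cell count decide the date. Do not substitute a whole-testis blot, where a fading band mixes depletion with loss of cells.

5. Add later days if depletion is still poor.

6. In the main cohort, confirm depletion in every mouse, co-stain spreads for the ligase, SYCP3 and MLH1, and count foci blind. Compare ligase-negative nuclei with stage-matched controls, using mice as replicates.

Make your spreads on the first day when most mid to late pachytene cells are negative and there are still enough to count.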